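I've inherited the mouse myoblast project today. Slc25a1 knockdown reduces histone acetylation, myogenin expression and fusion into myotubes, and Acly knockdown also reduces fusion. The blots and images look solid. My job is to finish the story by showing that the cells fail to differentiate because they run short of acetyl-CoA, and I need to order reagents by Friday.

I'm tempted by ACSS2 plus acetate, but more total acetyl-CoA needn't replace what citrate supplied. In export-deficient airway cells, that bypass makes differentiation worse. I don't know about muscle, so I'll test it separately, varying enzyme and acetate independently in control and knockdown cells after checking the medium's acetate.

My main rescues will be wild-type versus transport-dead carrier, and citrate, with SLC13A5 if these cells lack it. I'll include transporter alone, verify uptake, and score myogenin chromatin and fusion. Partial recovery would count, and acetate failing wouldn't sink the hypothesis.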